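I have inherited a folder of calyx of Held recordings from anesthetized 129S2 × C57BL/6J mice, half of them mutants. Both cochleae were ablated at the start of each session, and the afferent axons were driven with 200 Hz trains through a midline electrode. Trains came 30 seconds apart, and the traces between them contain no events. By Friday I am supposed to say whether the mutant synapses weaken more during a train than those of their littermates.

Measured depression depends on how rested the synapse was when the stimulus began. With intact ears, these hybrids fire fast in silence, probably depleting the calyx in advance, and I would want young C57BL/6J mice and cells below 20 Hz. But these animals have no cochlear input, and nothing fires between trains, so each train starts from rest. I will analyze them normally: take each EPSP's maximum rising slope, divide the late-train mean by the first response, and compare genotypes across all good recordings, grouping cells by mouse.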